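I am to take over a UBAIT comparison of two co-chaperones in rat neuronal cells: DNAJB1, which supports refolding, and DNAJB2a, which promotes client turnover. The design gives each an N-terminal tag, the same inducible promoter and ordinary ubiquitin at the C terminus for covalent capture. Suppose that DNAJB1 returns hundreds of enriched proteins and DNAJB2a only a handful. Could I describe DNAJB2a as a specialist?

What I count is whatever has been captured and has also survived until lysis. The capturing group here doubles as an instruction to destroy things, so I can't take survival for granted. Any probe that alters the lifetime of its own product will undercount, and will do so unevenly if some carriers trigger that response more readily than others.

DNAJB2a looks like such a carrier, given its job. Its fused ubiquitin would offer lysine 48 as a starting point for proteasome-targeting chains. I know that human HSC70, which also hands clients over for degradation, can lose practically its entire list with wild-type ubiquitin, although the very similar HSP70 does not. Degradation is only the probable explanation there, and extending it to a rat co-chaperone is a further guess. Still, a broad binder whose conjugates vanish would give me exactly the same short list as a specialist. I couldn't make the claim.

I'll have both baits remade with K48R ubiquitin, since changing only the suspect would confound bait with tag. Each needs its own ΔGG control, without the glycines required for conjugation, and I'll exclude anything caught by ubiquitin alone. After checking the ladders, I'll collect about twelve active and twelve control isolations apiece, because thin replication also shortens lists. I will entertain narrow specificity only if the K48R DNAJB2a trap recovers known partners and its list still stays short.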